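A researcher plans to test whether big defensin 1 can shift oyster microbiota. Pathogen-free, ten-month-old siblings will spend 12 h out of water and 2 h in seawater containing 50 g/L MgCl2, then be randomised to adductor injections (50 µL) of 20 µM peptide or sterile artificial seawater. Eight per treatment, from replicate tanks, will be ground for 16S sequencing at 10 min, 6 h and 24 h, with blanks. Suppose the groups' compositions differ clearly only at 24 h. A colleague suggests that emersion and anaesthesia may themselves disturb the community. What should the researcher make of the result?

I start with what the sequencing measures, which is the relative abundance of bacterial DNA in the whole animal, from living and dead cells alike. If the peptide did nothing, I would expect both groups to drift after emersion, magnesium chloride and injection, but to drift together.

That bears directly on the colleague's point. Twelve hours out of water and two under anaesthesia could well disturb the community substantially. However, every oyster receives that treatment before randomisation, and the comparison is between groups sampled at the same time. To produce the difference alone, the disturbance would have to fall unequally on the groups, and with randomisation and replicate tanks I see no reason for that. Their similarity at 10 min and 6 h is also reassuring. The stress might change how responsive the community is, but that would still be a response to the peptide.

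I also wonder whether the injection could supply the signal itself. Bacterial DNA in the peptide stock should be most visible at 10 min, so a difference appearing only at 24 h argues against it. The dose is 1 nmol, roughly 10 µg, which is little food beside the oyster's own tissues. Nor does the delay trouble me, since DNA from killed bacteria takes time to clear and survivors need time to grow.

I would therefore read the result as evidence that injected big defensin 1 shifts the whole-body bacterial composition by 24 h in oysters handled this way. The shared emersion and anaesthesia do not undermine that conclusion, and an unhandled group is needed only if the researcher wants to measure the handling effect itself. The data leave open whether the peptide acts directly or through the host, and the natural next step is to identify the taxa that changed and check their absolute abundance by qPCR.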